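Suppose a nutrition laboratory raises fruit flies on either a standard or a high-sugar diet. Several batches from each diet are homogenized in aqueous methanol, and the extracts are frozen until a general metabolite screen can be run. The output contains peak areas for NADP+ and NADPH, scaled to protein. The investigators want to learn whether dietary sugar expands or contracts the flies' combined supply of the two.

Check related metabolites for contradictions, then remeasure fresh flies with a targeted assay that preserves both cofactors. The reason follows from how signals arise.

Write signal as S = kP, where P is the true pool and k combines survival and instrument response across both forms. Then S(sugar)/S(control) = [P(sugar)/P(control)] × [k(sugar)/k(control)]. Diet can change extract chemistry, so the last factor need not equal one, and it can turn a decrease into an increase. Replication only estimates the product more precisely. The factor's usual size is unknown, so we must control and measure it.

To maximize survival, homogenize immediately in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. Neutralize after about three minutes on ice, using roughly 9 µL of 15% ammonium bicarbonate per 100 µL, spin cold and inject that day. To determine response, calibrate each form freshly. To test what remains, spike each separately at extraction for both diets, checking conversion and calculating recovery as (spiked − unspiked) / added. Once recovery differences are far below the effect, (moles NADP+ + moles NADPH) / protein supports a direction.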